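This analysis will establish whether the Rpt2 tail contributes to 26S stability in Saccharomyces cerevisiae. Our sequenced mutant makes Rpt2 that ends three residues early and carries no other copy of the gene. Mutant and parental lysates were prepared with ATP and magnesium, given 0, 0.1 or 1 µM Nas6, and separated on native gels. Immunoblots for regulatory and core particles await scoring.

An Rpt2 allele can hide the tail's role when it lacks only the terminal residue. Ours lacks the entire HbYX motif, so the ordinary comparison with the parent will proceed without further strain construction.

We will score each treated lane against the same strain's untreated lane. A mutant-specific fall in doubly capped proteasomes, accompanied by more free regulatory particle, will be read as evidence that the tail stabilizes the interface. A small shift is expected for this subunit. If it is faint, we will repeat with up to 10 µM Nas6, which wild type tolerates.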